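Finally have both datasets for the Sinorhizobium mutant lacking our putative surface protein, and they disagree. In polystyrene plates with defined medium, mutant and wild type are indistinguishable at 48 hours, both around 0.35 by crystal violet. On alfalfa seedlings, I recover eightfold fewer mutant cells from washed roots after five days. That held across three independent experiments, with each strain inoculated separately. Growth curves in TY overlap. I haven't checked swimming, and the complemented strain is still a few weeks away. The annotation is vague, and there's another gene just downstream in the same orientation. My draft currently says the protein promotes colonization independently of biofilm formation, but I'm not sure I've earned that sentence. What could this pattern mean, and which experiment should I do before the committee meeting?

Most likely the locus matters for something roots demand and polystyrene doesn't, but you haven't earned that sentence, since biofilm on roots could still be defective. I'd write, "The mutant was recovered from roots in eightfold lower numbers, with no detectable biofilm defect on polystyrene."

My first candidate is attachment to roots, followed by poor growth or persistence there, which TY curves won't reveal, and then motility. Any of these could come from polarity on the downstream gene or a second mutation.

Before the meeting, I'd do a root time course. Inoculate the strains separately at about a million cells per mL, immersing the roots to minimize the need to swim. Wash, homogenize and plate at two hours, one day and five days, using eight to ten seedlings per strain each time. Plate the inocula and surrounding liquid too, and normalize to root weight. A gap at two hours suggests attachment, while one that opens later suggests growth or persistence. If the liquid counts also lag, check growth in root exudate.

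Alongside, run 0.3% agar swim plates and, if possible, RT-qPCR on the downstream gene. Normal expression argues against polarity, but attribute the phenotype to the mutant until complementation is done. If time is tight, do just the two-hour point and swim plates.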